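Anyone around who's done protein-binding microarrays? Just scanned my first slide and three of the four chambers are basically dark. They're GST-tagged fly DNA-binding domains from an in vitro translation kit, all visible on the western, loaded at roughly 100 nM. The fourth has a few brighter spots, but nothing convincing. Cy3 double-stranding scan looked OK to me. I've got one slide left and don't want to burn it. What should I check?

I'd check the anti-GST detection first. Unrelated proteins failing together suggests a shared step, 100 nM is a normal loading, and your Cy3 scan makes failed double-stranding unlikely.

Start by rescanning the slide you have. Confirm that the laser and filter match the antibody, usually 488 nm excitation for Alexa 488, and try several higher gains. Quantify the fourth chamber anyway, because dim arrays can still give good motifs. Related 8-mers with E-scores above about 0.45 would mean real binding.

Next, dot a dilution series of GST and your reactions on nitrocellulose, probe with the actual array antibody, and image the fluorescence. Your western doesn't test this if it used a different antibody. If the dots are dark, buy fresh conjugate. If they're bright, check your dilution, as the standard protocol uses about 50 µg/mL, far more than a western.

The second suspect is too little active protein. Estimate full-length product against a GST standard curve, and make sure 100 nM was the concentration after dilution into the binding mix. Then run a gel shift in your array buffer with any domain whose site you can predict. Zinc fingers need about 50 µM zinc during expression and binding, with no EDTA. Tightly trimmed domains may need another 15 or so residues on each side, and some bHLH and bZIP proteins need a partner.

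Third is handling. Leaks, drying or harsh washes can all lose signal, so keep the chambers wet and allow a full hour for protein binding.

Hold the last slide until the dot blot and a gel shift both work. Then give one chamber to a GST fusion already proven on arrays, and load fresh samples in the others at 200 to 400 nM if yields allow. If only the control lights up, switch to purified E. coli protein. Keep the first slide too, since these arrays can usually be stripped with protease and reused a few times.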